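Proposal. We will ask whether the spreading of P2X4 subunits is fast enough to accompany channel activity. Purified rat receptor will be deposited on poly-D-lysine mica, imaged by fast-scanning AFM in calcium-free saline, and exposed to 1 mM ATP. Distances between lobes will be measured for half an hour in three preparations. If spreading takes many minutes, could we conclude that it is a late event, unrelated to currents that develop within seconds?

Review. This inference treats the speed of an anchored molecule as the speed of a free one. Anchoring works by making contacts, and a rearrangement that has to break those contacts may be greatly delayed. The anchoring layer may also bind the stimulus, leaving less available than was added.

In this proposal, polylysine could both pin the subunits and sequester ATP. A response taking minutes is just what P2X4 gives on that coating at 1 mM, whereas loosely adsorbed receptors pass through similar stages within about five seconds of ATP release. The surface is probably to blame, though its contribution has not been separated from those of pH and ATP delivery. The authors could therefore overestimate the time required by hundreds of times, and dismiss a rapid motion as a late one. Their conclusion would not follow.

I ask that polylysine be kept for still images and that the timing be done under weak adsorption. Pretreat bare mica for 30 minutes with 1 M KCl and 10 mM Tris-HCl, pH 8.0, then rinse into calcium-free imaging buffer at pH 7.4 and adsorb the receptor. Photolyse 200 µM caged ATP during scanning, starting at two frames per second, and include a UV-only control. Accept that receptors will shift between frames, and measure lobe distances on aligned averages of roughly ten particles taken at the same time after the flash.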